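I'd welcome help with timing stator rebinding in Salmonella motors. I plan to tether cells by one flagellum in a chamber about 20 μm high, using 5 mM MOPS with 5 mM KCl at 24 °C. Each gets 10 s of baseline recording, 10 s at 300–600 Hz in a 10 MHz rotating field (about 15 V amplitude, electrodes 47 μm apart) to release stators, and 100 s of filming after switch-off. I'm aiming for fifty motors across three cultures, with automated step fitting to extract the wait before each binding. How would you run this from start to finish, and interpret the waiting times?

The camera reports cell rotation, so a binding event is seen when a stator begins delivering torque. At tethered-cell loads, each unit adds a roughly equal speed increment, of order 1 Hz. If no stators were released, the cell would resume its baseline speed at switch-off. If none rebound, it would show only rotational Brownian motion.

Heating could imitate slow recruitment by injuring the cell. However, this buffer conducts only about 0.1 S/m, and the rough estimate σV²/8k, using RMS voltage and water's thermal conductivity, gives a rise of about 2 °C, or several times that depending on how the amplitude is defined. Damage would require temperatures above roughly 40 °C. The thin chamber also sheds most of its heat in well under a second, so heating is unlikely to delay binding on a scale of seconds.

A cell stuck to the glass could also imitate an empty motor. It would have to go unrecognised to inflate the waits, but sticking suppresses the angular wandering of a free tether and is readily screened out.

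The plan is sound as it stands. Select smoothly rotating cells, record the baseline, and apply the field in the motor's running direction to lower its load, confirming 300–600 Hz. Film continuously through switch-off, extract angle and speed, and fit steps, checking that they match multiples of a single-unit speed. Recovery towards baseline confirms a healthy motor. Use fresh areas or chambers so that cells have not been exposed already.

Assign each dwell to its stator number, counting first-unit waits only for motors that reach zero, and retain dwells unfinished at 100 s as censored. Estimate each binding rate as the number of upward steps divided by total time at that occupancy, treating downward steps separately. These are effective rates of recruitment and engagement. Analyse the first wait separately, since a long one can reflect real differences in binding to a stationary rotor.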